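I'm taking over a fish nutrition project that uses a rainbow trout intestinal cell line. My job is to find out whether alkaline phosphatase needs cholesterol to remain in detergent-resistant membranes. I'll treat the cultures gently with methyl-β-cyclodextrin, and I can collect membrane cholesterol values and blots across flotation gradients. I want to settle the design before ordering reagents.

Ordinarily I'd confirm depletion and trust a cholesterol rescue, but that could discard a working treatment or credit an unproven cause. In mouse N2a cells, proteins can shift, and be rescued, with bulk cholesterol level and phosphatidylcholine and sphingolipid shares down. Labs disagree about that pattern, so I'll look for it in trout myself.

Vehicle, treated, add-back and time-matched recovery cultures will all get gradients, regardless of cholesterol readings, plus measurements of all three lipids per milligram of protein. If the phosphatase moves while other lipids fall, or none does, I'll write "cyclodextrin-sensitive".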